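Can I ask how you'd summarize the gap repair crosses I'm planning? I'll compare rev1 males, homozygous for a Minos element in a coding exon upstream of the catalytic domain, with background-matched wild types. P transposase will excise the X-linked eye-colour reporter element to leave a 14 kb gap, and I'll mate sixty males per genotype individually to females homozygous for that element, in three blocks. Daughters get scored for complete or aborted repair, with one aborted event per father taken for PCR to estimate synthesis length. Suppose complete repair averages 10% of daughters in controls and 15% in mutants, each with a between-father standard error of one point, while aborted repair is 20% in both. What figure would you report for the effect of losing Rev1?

Let's put 100 daughters from each genotype on the board. Controls give 10 complete repairs, 20 aborted repairs and 70 others, while mutants give 15, 20 and 65. Every daughter receives her father's X, so the denominators are comparable, and no class is near a ceiling. The difference is 5 points with a standard error of about 1.4. Because we calculated errors between fathers, clusters from a single premeiotic repair are already accounted for.

Could the Minos allele still supply Rev1? It puts several kilobases into a coding exon ahead of the catalytic domain, so even a surviving transcript is unlikely to encode a working protein. We would need substantial in-frame removal of the insertion, or a functional restart downstream, to restore much activity. Nothing here suggests either, and residual function would most likely shrink the difference we see. We can reasonably treat this as a strong loss of function.

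Could mutants simply excise the element more often? To take complete repair from 10% to 15%, we would need about 50% more excision, which should also take aborted repair from 20% to about 30%. It stays at 20%, so excision alone does not fit. Among scored repairs, the complete share rises from 10 in 30 to 15 in 35, or from 33% to 43%.

We would therefore report that losing Rev1 raises complete repair from 10% to 15% of daughters, an increase of 5 percentage points with a 95% interval of roughly 2 to 8. That is a 1.5-fold increase, with an interval of roughly 1.2 to 1.9, and no detectable change in aborted repair. We would present the PCR results separately, since they tell us how far synthesis went in the events that aborted.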